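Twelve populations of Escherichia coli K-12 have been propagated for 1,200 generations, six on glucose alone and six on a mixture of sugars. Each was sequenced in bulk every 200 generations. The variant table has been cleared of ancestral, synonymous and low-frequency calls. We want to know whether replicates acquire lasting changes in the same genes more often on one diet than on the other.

Sequencing time series usually contain mutations detected only once, either short-lived variants or calling errors. When private to one population, these transients enlarge only the denominator of Jaccard similarity, J = |A∩B|/|A∪B|, where A and B are two replicates' mutated genes. The diet with more transients therefore looks less parallel. Frequency cutoffs admit brief spikes, and subtracting chance overlap leaves the dilution intact.

Count each mutation's detections within its population before grouping by gene. Build two gene sets per population, one from all mutations and one from those detected at two or more time points, fixed or not. For each version, calculate the difference between diets in mean within-diet J, and test it by permuting population labels. Check whether transient-only gene counts track diet, depth or batch.

Report both versions, resting claims about lasting change on the persistent sets. If the gap shrinks towards zero and the less similar diet has more transient-only genes, transients probably explain it. Finally, try restoring high-frequency mutations first seen at generation 1,200, since they had no chance to recur.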